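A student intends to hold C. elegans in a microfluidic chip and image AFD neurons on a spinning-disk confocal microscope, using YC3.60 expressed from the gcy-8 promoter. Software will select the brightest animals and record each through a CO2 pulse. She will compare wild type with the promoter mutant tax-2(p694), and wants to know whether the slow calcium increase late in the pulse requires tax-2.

She should also record the null tax-2(ot25) with the same sensor, and give each mutant wild-type controls at matching settings.

Question 1. Why is her original pair insufficient?

The late rise grows in p694 but disappears from null recordings, likely because p694 retains some function. Her original design could make the gene seem dispensable on any microscope.

Question 2. What must change in the software?

It must accept faint animals, which she should genotype, because gcy-8 expression depends on tax-2 and a brightness filter may reject nulls. It must also score the dip, rise and removal spike separately. The rise is (Rf − R0)/R0, taking the YFP/CFP ratio over the last 30 seconds before CO2 as R0 and the last 30 seconds of CO2 as Rf.

Question 3. When can she call the rise absent in the null?

Low signal could conceal it. In the same sessions as both mutants, she should lower the laser power on some wild-type animals until their signal matches the null's at equal exposure. She should call the rise absent only if those animals still show it.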